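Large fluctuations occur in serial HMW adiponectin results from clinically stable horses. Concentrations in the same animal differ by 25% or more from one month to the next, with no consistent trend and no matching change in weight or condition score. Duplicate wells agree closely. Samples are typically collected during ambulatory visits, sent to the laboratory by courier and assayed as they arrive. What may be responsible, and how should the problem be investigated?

Variation between assay runs is the likeliest cause, because each month's sample is measured on a different plate. Close duplicates only demonstrate precision within a run. Inconsistent sampling times, separation delays and transit temperatures come next, followed by true biological variation.

- Check when each sample was drawn relative to feeding. An in-feed oral glucose test can raise HMW adiponectin this much within two hours, and high-carbohydrate meals may too.
- Reassay stored serial aliquots from several horses on one plate. If the fluctuations shrink, the runs were responsible, so review kit lots, calibrators and dilutions.
- If they persist, split fresh blood from several horses, separating and freezing half promptly and couriering the rest as usual. Assay both together.
- If handling makes no difference, sample weekly under standardised feeding conditions to estimate normal individual variation.

In future, draw blood before concentrates or any glucose meal, separate promptly, ship chilled, store at −80°C and batch each horse's samples. Include pooled equine controls on every plate, aiming for a between-run CV below 15%.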